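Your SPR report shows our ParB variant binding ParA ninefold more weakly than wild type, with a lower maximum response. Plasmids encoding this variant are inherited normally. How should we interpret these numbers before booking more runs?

Treat the ninefold figure as provisional until the lower maximum response is explained. Weaker affinity alone should give the same maximum at saturation on the same surface. Assuming ParA was immobilised, I'd check the existing sensorgrams for three things, in this order:

- The variant may not have reached saturation, leaving both KD and Rmax poorly determined. If the response is still climbing at the top concentration, extend the series towards ten times KD, solubility permitting.
- The variant prep may be partly inactive or aggregated. Inactive analyte inflates apparent KD, while a changed oligomeric state can alter the plateau. Check by gel filtration and parS binding. If ParB was immobilised instead, normalise for capture level first.
- The ParA surface may have decayed. Compare early and late wild-type injections, and use fresh capture or gentler regeneration if they differ.

Normal inheritance is compatible with a real ninefold defect. ParB is highly concentrated around parS, so weaker contacts may suffice, and retention assays miss modest changes. Because ParB is dimeric, avidity also makes these KD values apparent ones.

I'd book one session with freshly gel-filtered proteins, a wider concentration series, matched ATP and magnesium, and wild type run first and last. If the shift persists, report weaker binding in vitro that still supports inheritance under your conditions. Before calling partition unimpaired, compare both alleles with parAB supplied from a separate low-copy vector to a parS-only plasmid. Keeping the genes beside the centromere can hide defects in mini-F, and might in your system.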